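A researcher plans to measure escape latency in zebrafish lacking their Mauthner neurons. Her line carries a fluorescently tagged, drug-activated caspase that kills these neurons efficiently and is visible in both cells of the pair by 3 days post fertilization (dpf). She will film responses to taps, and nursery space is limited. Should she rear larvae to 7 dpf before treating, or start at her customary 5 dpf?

Genetic tools can miss part of a developing population. Human neural grafts, for example, can contain neurons whose reporter has gone dark, and which recordings from glowing cells therefore overlook. In ablation, the corresponding danger requires target cells that lack the transgene product during dosing. Rapidly growing zebrafish acinar tissue probably contains such cells at 5–7 dpf, so complete removal has to wait until 7–9 dpf.

Mauthner neurons, however, are a single pair, born in the early embryo. They do not divide, no more are added, and both already express the caspase. Waiting would occupy the nursery without bringing another cell within reach. She should start at 5 dpf as usual.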